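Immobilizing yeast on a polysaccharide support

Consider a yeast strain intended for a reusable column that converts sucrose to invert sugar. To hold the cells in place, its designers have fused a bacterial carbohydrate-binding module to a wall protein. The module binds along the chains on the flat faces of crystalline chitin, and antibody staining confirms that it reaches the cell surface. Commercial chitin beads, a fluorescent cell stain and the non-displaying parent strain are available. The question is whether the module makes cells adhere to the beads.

Wash the beads out of their storage solution and use them as supplied.

The choice of preparation follows from what the protein recognizes. A lectin that encloses the non-reducing terminal N-acetylglucosamine has only one site per chitin chain, and that site may be buried. Cells displaying such a lectin can fail to adhere until partial chitinase digestion creates more ends. This module, however, binds along the chains. An intact bead already offers it many neighboring sites, so digestion is unnecessary.

Stain both strains and mix each with beads in binding medium at the same ratio. Add 1 mL of medium to 200 µL of each mixture, invert, and incubate for two minutes. Invert again, allow ten seconds for settling, and remove the supernatant. Repeat the wash once. Count about ten comparable fields per strain and calculate attached/(attached + free), which describes only the cells remaining after washing.

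A fraction well above the parent's indicates that the module confers adhesion. Similarly low fractions mean that it provides little adhesion under these conditions.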